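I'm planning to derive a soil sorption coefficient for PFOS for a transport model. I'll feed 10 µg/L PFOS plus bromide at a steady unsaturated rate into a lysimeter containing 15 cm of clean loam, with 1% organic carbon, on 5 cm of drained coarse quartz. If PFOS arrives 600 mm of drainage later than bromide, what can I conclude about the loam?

**Best answer:** You would be measuring a sample and its support together, then assigning the result to the sample. Wherever the support also takes up the solute, that overstates binding. Receptor assays go wrong this way when the growth factor FGF1 adheres to the carrier beads and the receptor gets the credit.

Think of your loam as the receptor and the quartz bed as the carrier. Drained sand retains PFOS at its air-water interfaces, which bromide ignores. At about 65 mm of drainage per centimetre, the bed could explain over half your lag, and your model would predict PFOS reaching groundwater too late. The figure is uncertain severalfold, so you can't simply subtract it.

Remove the bed and try supporting the loam on fine stainless mesh over a perforated plate. Run both solutes through the base alone at the same unsaturated rate, looking for a lag below a tenth of your planned drainage. If the sand must stay, model it as a separate layer, calibrated at its working water content, because a saturated blank will miss the retention. When you dismantle the lysimeter, extract that layer with its pore water and enter it separately in the mass balance.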